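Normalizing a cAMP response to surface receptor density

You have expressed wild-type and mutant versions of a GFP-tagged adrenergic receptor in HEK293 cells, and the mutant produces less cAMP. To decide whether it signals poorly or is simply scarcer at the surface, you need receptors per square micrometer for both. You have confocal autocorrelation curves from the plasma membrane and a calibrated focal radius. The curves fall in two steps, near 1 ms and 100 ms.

The usual fit assigns the first step to blinking and the second to membrane diffusion, which can count internal receptors as surface ones. The focus reaches well into the cytoplasm, so a mutant retained inside could look like a weak signaler.

Refit with:

G(τ) = (1/N)[1 − T + T·exp(−τ/τT)]·[(1 − f)/(1 + τ/τslow) + f/((1 + τ/τfast)√(1 + τ/(s²τfast)))] + G∞

N is the apparent particle number, T the dark fraction, f the intracellular amplitude fraction, and G∞ the offset. Fix the focal aspect ratio s by calibration. Start τT at 5–10 µs and hold it far below τfast.

Before calculating densities, double the pinhole diameter on a few cells of each construct. A longer τfast supports diffusion, whereas an unchanged one should be treated as photophysics.

If diffusion is confirmed, count only the slow share, roughly (1 − f)N, as visible surface receptors, and divide by πw₀², where w₀ is the focal radius. This estimate assumes equally bright species in both pools, so state that assumption alongside the normalized cAMP response.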